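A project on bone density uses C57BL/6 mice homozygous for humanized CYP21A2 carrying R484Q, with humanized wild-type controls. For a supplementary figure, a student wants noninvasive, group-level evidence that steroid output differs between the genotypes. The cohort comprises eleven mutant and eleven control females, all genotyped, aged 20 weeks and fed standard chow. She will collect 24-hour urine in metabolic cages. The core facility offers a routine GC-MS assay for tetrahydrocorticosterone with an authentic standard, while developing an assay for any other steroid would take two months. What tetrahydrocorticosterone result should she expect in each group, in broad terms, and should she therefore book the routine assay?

Mouse adrenals make corticosterone as their main glucocorticoid, and its synthesis requires 21-hydroxylase, so tetrahydrocorticosterone lies downstream of our block. R484Q leaves little activity, and humanized controls account for any effect of the gene replacement itself. The complication is feedback: raised ACTH, enlarged adrenals and accumulated progesterone could bring resting output closer to normal than the enzyme defect suggests.

But we would hardly be measuring resting output. A metabolic cage also imposes isolation, a grid floor and heat loss without nesting material. Controls should respond by making more corticosterone, while mutants already drawing on their adrenal reserve should have less room to rise. That probably widens the difference, which serves our purpose as long as we describe the collection conditions. It also creates a risk that mutants tolerate the day poorly.

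The urine carries other steroids too. Precursor metabolites should be elevated in mutants, but most lack the 21-hydroxyl group and differ in mass or retention, so GC-MS with an authentic standard should distinguish them. Mice spread corticosterone across many metabolites, making tetrahydrocorticosterone a minor product and low signal a risk. Still, both groups share their sex, age, background and diet, so we have little reason to expect altered metabolism to cancel the deficit.

Oestrous stage and incomplete urine recovery will add scatter, though eleven per group should reveal a large difference. Salt loss could increase urine volume and lower concentrations misleadingly, which calculating total excretion avoids. A precursor assay might separate the genotypes more sharply, but hardly justifies two months for this figure.

She should book the routine assay. We expect measurable tetrahydrocorticosterone in controls and lower values in mutants, some possibly near the detection limit. I think a clear group difference is likely, though not assured. She should report total 24-hour excretion as output under metabolic-cage conditions, and keep both groups warm and monitored because mutants risk adrenal decompensation.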